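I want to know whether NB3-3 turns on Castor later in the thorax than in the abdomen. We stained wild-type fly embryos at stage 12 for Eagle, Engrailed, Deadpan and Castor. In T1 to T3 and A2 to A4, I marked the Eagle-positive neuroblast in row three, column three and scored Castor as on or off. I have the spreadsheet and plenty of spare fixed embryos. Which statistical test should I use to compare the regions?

Your thoracic cells were picked at row three, column three, and in the thorax that position belongs to a different neuroblast. Thoracic hemisegments have five Eagle-positive neuroblasts against the abdomen's four. The extra one, provisionally NB3-4, sits where you looked, with NB3-3 one place further laterally. Your spreadsheet could therefore show a difference between lineages that reads as a difference in timing.

Restain spare embryos for Eagle, Msh, Engrailed and Castor, adding Deadpan if you have a fifth channel. Exclude the Engrailed-positive NB6-4 and NB7-3. Among the remaining Eagle-positive neuroblasts, score Castor only in the Msh-negative one, which is NB3-3. Its Msh-positive medial neighbour is NB3-4, and the Msh-positive anterolateral cell is NB2-4. Ems in a parallel stain can confirm the assignment.

Evidence for the extra cell is still limited, so note how often you resolve it, and check that it is absent from each embryo's abdomen.

Then calculate the Castor-positive fraction per region in each embryo and use a paired permutation test. Establishing a delay will also require embryos of different ages.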